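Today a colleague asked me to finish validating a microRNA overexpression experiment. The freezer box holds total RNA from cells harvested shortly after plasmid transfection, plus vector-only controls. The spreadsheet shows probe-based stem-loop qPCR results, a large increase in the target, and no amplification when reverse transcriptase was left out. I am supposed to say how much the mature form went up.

Could some of this increase be the plasmid itself? It encodes the precursor and probably came through extraction. Neither the probe nor the enzyme-free wells protect me, because these assays pick up DNA mainly when reverse transcriptase is present. I need to remove the DNA and see what remains. I will reverse transcribe paired portions, one DNase-treated and one incubated without DNase, and normalize each target Ct to its reference. Then 2^(ΔCt treated − ΔCt untreated) tells me roughly how exaggerated the reading was. My answer will come from treated samples and treated controls.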